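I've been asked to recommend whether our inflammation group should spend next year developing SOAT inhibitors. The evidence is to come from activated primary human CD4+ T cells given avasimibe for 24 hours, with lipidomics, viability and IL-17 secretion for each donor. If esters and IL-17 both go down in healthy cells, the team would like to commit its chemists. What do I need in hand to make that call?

Avasimibe data from these cells reflect the suppression of two enzymes, SOAT and glucosylceramide synthase (GCS). At a dose the cells tolerate, plasma membrane hexosylceramide drops steeply and ceramide climbs. If IL-17 follows the sphingolipids, our chemists could spend a year perfecting compounds against the wrong target.

So my main request is four arms, run together for every donor: vehicle, avasimibe, pactimibe and eliglustat. Pactimibe blocks SOAT without detectably suppressing GCS in these cells. I'll titrate it first to a non-toxic dose that removes as much ester as avasimibe, or a negative result could just mean underdosing. Eliglustat tests GCS selectively, and a GCS knockout would also serve. I won't accept PDMP as the only comparator, because in some cell lines it also suppresses ceramide kinase activity and makes cholesterol accumulate in lysosomes.

Next, I need plasma membrane hexosylceramide and ceramide in every arm, alongside esters. I'll divide each hexosylceramide/ceramide ratio by that donor's vehicle ratio to cancel differences in membrane recovery, and read each lipid separately too. Eliglustat needn't raise ceramide to have worked, since losing GCS doesn't always do that.

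If an arm shows only a ceramide rise, galactosylceramide could be hiding a glucosylceramide fall, so I'll test SOAT genetically and assay GCS. That takes 40 µg of lysate protein, 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2, for 30 minutes at 37 °C. I'll extract the lipids, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

If only pactimibe reproduces the IL-17 drop, with sphingolipids unchanged, I'll back the SOAT programme. If only eliglustat does, I'll propose GCS instead. If both do, I'll recommend keeping both targets under study.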